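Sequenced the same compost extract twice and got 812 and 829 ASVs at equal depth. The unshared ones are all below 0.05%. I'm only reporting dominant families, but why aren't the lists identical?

That's normal sampling variation, and totals within about 2% are good agreement. Each run reads a random subset of the molecules, so a rare sequence can turn up in one and be missed in the other. PCR adds some randomness, and the denoiser needs enough reads to call an ASV, so borderline ones come and go even at equal depth.

Differences among ASVs this rare shouldn't affect your dominant families. Collapse both tables to family level, confirm that the main percentages agree, and carry on. Use one run or combine the two, counting them as a single sample because they came from the same extract.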